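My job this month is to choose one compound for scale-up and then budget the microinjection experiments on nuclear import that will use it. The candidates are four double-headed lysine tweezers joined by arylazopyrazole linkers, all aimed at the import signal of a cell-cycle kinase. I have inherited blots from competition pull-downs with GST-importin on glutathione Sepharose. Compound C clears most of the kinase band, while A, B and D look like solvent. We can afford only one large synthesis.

The whole budget rests on C really being best, and these blots cannot establish that. Such tweezers can bind glutathione Sepharose, which may remove them from solution or hold kinase on the beads. A, B and D could be good inhibitors, with C merely the least sticky. I need a comparison without resin before ordering the synthesis.

First I will mix bait-free beads with kinase and each compound. If they stay yellow or retain extra kinase, I discard that pull-down result and keep the candidate.

I will also order a Cy5-labelled peptide covering the signal, allowing for delivery time. Titrating importin to saturation into 50 nM peptide in PBS, while reading fluorescence anisotropy, gives my baseline KD.

Next I will preincubate fresh peptide with each tweezer at 20 µM, provided all four stay soluble. The E form (520 nm) and Z form (365 nm) get separate samples. Importin goes in last, since a tight complex may resist displacement, and its stock must contain matching peptide and tweezer so neither is diluted. I will keep timings identical and look for drift.

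The fit is r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), where S = F + x + KD, F is total peptide, x is total importin, and r0 and rmax are the anisotropies without importin and at saturation.

My score is apparent KD over baseline KD. The largest reproducible ratio earns the synthesis, and anything indistinguishable from solvent is out. A strong blocker may prevent saturation, so I will extend those titrations and trust confidence intervals over R². Unresolved compounds are tied. Total intensity, a free-dye control and an aggregation check will help me catch artefacts.

This approach has had little testing across proteins, and blocking a peptide does not prove activity in cells. I will budget a small injection pilot first.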